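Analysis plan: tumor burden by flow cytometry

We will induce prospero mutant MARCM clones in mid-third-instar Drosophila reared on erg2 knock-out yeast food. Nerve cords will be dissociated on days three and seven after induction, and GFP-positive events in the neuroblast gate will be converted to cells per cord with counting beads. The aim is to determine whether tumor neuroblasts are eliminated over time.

Cytometer counts will be reported as lower bounds. By day seven in these non-pupariating larvae, many clone neuroblasts appear quiescent and are GFP-negative, yet retain Miranda. The GFP gate would discard them, making persistence resemble elimination.

Dissociation also destroys the positional information that helps separate tumor cells from normal neuroblasts. We will therefore reserve intact cords at each harvest, from both induced larvae and identically fed uninduced siblings. These will be stained for Miranda and GFP, and Miranda will be read throughout the cord.

Agreement between the two counts will justify using GFP. If induction-specific clusters accumulate unlabelled cells, Miranda counts in intact cords will become the primary outcome. Our first approach will be to induce sparsely, count contiguous surplus Miranda-positive cells and omit neuroblasts at the positions seen in siblings. Should siblings also contain clusters, an independent marker will decide membership.

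For each harvest, we will report GFP-positive cluster neuroblasts divided by all cluster neuroblasts. Only a decline in both counts will be scored as regression and followed by assays for death and differentiation.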